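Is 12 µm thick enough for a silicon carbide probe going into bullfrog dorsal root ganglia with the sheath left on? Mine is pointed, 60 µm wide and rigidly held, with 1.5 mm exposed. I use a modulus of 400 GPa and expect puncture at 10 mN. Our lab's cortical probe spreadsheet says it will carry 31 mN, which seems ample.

Size it as a fixed-free column, using K = 2, before adding any margin. Your spreadsheet assumes a pinned tip (K = 0.7), but points can slip on a ganglion, and the ganglion itself can shift. Capacity then drops about eightfold, to under 4 mN.

With your force F, length L, modulus E and width w, the minimum thickness is [12F(2L)²/(π²Ew)]^(1/3), or about 17 µm. Update the force for that thickness, recalculate, then add margin. The evidence is limited and comes from another species, so film some insertions into fresh ganglia.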